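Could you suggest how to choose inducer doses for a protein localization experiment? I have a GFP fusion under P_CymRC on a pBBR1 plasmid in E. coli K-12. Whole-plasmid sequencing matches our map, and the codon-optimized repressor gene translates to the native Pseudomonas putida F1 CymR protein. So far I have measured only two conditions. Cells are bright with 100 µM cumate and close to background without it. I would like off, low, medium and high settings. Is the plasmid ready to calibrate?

Most people would start with an ordinary cumate titration of the existing plasmid, and that is the right move here.

A P_CymRC circuit deserves a second look when it carries the evolved repressor CymR^AM. Its S110G and A171V substitutions raise uninduced expression and narrow the graded range on pBBR1, even in E. coli. Your gene encodes the native protein, so serine 110 and alanine 171 are already present. Codon optimization does not change them. You have the preferred combination for low background, and there is nothing to revert.

1. Grow three independent starter cultures, along with cells lacking GFP to show autofluorescence. Dilute them to the same density in your imaging medium.

2. Prepare twofold cumate dilutions from 200 µM down to about 3 µM, plus a solvent-only control. Keep the solvent concentration equal throughout, and include medium blanks.

3. Read fluorescence and OD600 at the time you plan to image. Calculate expression as (fluorescence − blank fluorescence)/(OD600 − blank OD600).

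4. Plot expression against dose, extending the series if it has not plateaued. Record the baseline, the maximum and the span of intermediate responses. Choose low and medium doses from the slope and a high dose near the plateau.

5. Check the solvent-only cells by western blot, since weak fluorescence can disappear into background. If trace activity would affect your conclusions, also express an enzyme from the circuit in a strain lacking it, and compare uninduced product with an enzyme-free control. Single-copy integration is worth trying only if the remaining leak matters.

6. If you will interpret growth or cell shape, include an empty circuit and a circuit-free backbone, each with and without cumate.

Then go ahead with imaging at your chosen doses, using the plasmid you have.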